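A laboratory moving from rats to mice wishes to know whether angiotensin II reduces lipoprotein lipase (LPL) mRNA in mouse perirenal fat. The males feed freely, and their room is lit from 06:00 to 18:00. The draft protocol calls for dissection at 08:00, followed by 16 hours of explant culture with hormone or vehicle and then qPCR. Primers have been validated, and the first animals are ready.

The hour of dissection should be settled before the main experiment. In fed male rats, perirenal fat responds to angiotensin II when removed six or twelve hours after lights-on, but can fail to respond at lights-on or mid-dark. Responsiveness follows the abundance of phospholipase C β4, which relays the inhibitory signal. Free access to food is therefore insufficient, and the proposed slot, two hours into the light phase, lies close to an unresponsive time.

Take 12:00 as the starting choice, leaving chow available until euthanasia. The rat evidence is limited and may not transfer to mice, so run a pilot with collections at 06:00 and 12:00. Divide each mouse's fat between vehicle and 1 µM angiotensin II, keeping preincubation and treatment lengths identical.

For each animal, ΔCt is LPL Ct minus reference Ct, ΔΔCt is treated minus vehicle ΔCt, and fold change is 2^(−ΔΔCt). Compare ΔΔCt directly between the two hours. If neither shows suppression, examine other collection times before declaring mouse fat insensitive.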